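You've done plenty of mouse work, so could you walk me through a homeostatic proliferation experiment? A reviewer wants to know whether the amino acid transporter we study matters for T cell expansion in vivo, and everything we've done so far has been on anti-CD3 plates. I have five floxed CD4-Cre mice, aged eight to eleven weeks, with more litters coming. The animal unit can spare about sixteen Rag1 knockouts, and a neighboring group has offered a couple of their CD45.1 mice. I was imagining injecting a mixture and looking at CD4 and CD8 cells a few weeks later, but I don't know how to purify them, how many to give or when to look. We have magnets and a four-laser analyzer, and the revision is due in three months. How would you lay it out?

I'd do the competitive transfer you have in mind, with knockout and CD45.1 naive T cells mixed 1:1, reading division at day 7 and accumulation at day 21. Run two independent experiments with eight sex-matched Rags each. Give four the knockout mix and four a Cre-negative littermate versus CD45.1 mix, two of each per time point. That control matters because wild-type CD45.1 CD8s can finish severalfold ahead of wild-type CD45.2 CD8s in these hosts while CD4s stay even, mimicking a CD8-specific defect. One or two donors of each genotype and one CD45.1 donor, shared between the mixes, should cover each run. Check that everything is on B6.

Pool spleen and lymph nodes and use magnetic negative selection for naive T cells, either with separate CD4 and CD8 kits or a pan-T kit supplemented with titrated biotinylated anti-CD44. Check CD44 and CD62L, since CD4-Cre deletes in the thymus and may already have altered both lineages. Match the genotypes within each subset, mix, and label with 5 µM CellTrace Violet for 20 minutes at 37°C. Inject one to two million total cells intravenously in 200 µl PBS. Stain some of each leftover mix, because every result depends on that input ratio.

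Harvest spleen and lymph nodes separately, and stain for viability, TCRβ, CD4, CD8, CD45.1, CD45.2, CD44 and CD62L, with counting beads. Gate on TCRβ first, since the hosts are also CD45.2. Report absolute numbers and each subset's CD45.2 to CD45.1 ratio divided by input. The transporter's effect is the difference in log ratio between the knockout and littermate groups. At day 7, cells with a few divisions reflect IL-7 and self-MHC driven proliferation, whereas dye-negative cells are largely responding to commensals. Your transporter may matter mostly for that fast population. Weigh the mice, as naive CD4s can cause colitis, though usually after your endpoint.

Starting the runs two weeks apart leaves time for a repeat, which these small groups may need, or for confirming a CD8 defect with knockout and littermate cells in separate hosts. If naive yields are poor, total T cells are acceptable provided the starting phenotypes are similar. If you lose Rags, B6 hosts given 5 to 6 Gy also work, ideally CD45.1/2 so you can distinguish all three populations.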